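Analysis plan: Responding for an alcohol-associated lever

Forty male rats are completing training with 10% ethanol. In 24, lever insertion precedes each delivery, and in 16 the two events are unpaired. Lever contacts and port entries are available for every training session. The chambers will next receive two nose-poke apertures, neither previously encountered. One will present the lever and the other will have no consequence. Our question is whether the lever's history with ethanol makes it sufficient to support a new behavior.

Our conclusion will rest on four daily tests. Although the first is least affected by extinction, it can miss an ethanol cue's reinforcing effect, which may occur only in some later sessions and only in sign-trackers. This pattern comes from one laboratory, and food cues elsewhere commonly work in one session with no habituation described. We will therefore check the timing in our cohort.

1. On day 0, we will finish training and identify sign-trackers using a lever-contact criterion fixed in advance.

2. On day 1, we will remove the port, install the apertures and allow brief exploration without lever or ethanol. No best duration is known, so we will pilot one over which poking declines but persists. These counts will be used to balance side preferences when assigning the active aperture. Habituation will replace no test, because it does not ensure an immediate preference.

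3. On days 2 to 5, rats will be tested without ethanol. The first three active pokes will each yield a 2.5-second lever presentation, after which a variable-ratio 2 schedule applies. Sessions will end 30 minutes after the first active poke, or at 60 minutes without one.

4. For each session, we will estimate the effect as mean (active − inactive) in paired rats minus mean (active − inactive) in unpaired rats.

5. One repeated-measures model will include group, aperture, session and their interactions. Planned contrasts will cover the four daily estimates and the preference of sign-trackers versus other paired rats, with Holm correction.

6. We will plot both apertures across all sessions before accepting a null, since preference can arise and fade. Claims of change will require a direct comparison between sessions.

7. Contacts with the earned lever will be reported as attraction, which does not establish reinforcement. Correlations between sign-tracking and active pokes will be examined within groups, because pooling can inflate them.

8. We will not attribute a delay to exploration of the apertures, even if high, similar counts fall and then diverge. That explanation is unproven, and gradual instrumental learning is also possible.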